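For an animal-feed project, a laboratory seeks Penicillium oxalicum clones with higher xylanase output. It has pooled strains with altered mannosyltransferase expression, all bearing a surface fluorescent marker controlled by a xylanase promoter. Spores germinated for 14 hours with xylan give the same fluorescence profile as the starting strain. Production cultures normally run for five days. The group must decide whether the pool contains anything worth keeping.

**Does the matching profile show that no clone is better?**

No. Mannosyltransferases act in glycosylation, which probably holds back production only when much protein is passing through the cell. Newly germinated spores may have capacity to spare, leaving an advantage invisible.

**What should the group measure instead?**

It should induce the pool and starting strain until xylanase is rising sharply, trying 72 hours first. It should then turn both mycelia into protoplasts with wall-lysing enzymes in osmotic buffer, filter them, and compare fluorescence. Cells beyond the starting strain's range go singly into glucose medium with 1 M sorbitol, with about three sorted per clone wanted. Continued overlap calls for a later harvest.

**Won't digestion remove a marker that sits on the surface?**

It need not. Trichoderma reesei protoplasts stay bright enough to sort, although where that signal resides is unsettled. Transfer to Penicillium is uncertain, so the group should include a nonfluorescent control, then test recovered clones for secreted xylanase alongside randomly chosen ones.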